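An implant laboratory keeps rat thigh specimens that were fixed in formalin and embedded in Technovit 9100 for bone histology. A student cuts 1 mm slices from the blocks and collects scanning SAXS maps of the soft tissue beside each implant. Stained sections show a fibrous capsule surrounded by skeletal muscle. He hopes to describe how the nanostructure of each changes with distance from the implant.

**1. Will the strong capsule give the most dependable peaks?**

It may give none, because this embedding can eliminate collagen's periodic reflections while sparing the myofibril pair. Strength and tolerance of ethanol do not predict the result. He should add up meridional profiles and fit the fifth and sixth orders only if peaks emerge at q = 2πn/D, with D around 64–67 nm. Their absence would not demonstrate implant damage.

**2. How does he find the muscle reflections?**

They should lie about 1.4 times further out than usual, outside native windows. He divides reference positions by 0.7, refines the resulting starts near 0.25 and 0.43 nm⁻¹ on summed equatorial sectors, and fits two generously bounded Gaussians plus background at each pixel. Then d = 2π/q gives the processed spacings.

**3. What checks does he need?**

The pair should lie perpendicular to the fibres, with positions in a ratio near √3. Since the guidance comes from scant bovine evidence, he should compare one slice with unprocessed rat tissue and tissue withdrawn just before embedding.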